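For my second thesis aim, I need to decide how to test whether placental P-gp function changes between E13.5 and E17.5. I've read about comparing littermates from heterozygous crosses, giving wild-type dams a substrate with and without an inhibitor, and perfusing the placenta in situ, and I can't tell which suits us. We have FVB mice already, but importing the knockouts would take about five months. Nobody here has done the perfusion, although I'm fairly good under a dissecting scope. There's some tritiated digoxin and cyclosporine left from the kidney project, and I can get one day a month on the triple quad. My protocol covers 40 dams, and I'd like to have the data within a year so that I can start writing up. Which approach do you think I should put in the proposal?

I'd propose wild-type FVB dams given paclitaxel with and without tariquidar. Skip the digoxin, which responds too weakly to mouse placental P-gp to reveal an age difference. It probably bypasses the pump through gap junctions between the two syncytial layers, whereas bulky, lipophilic paclitaxel responds severalfold. Cyclosporine is bulky too, but is extensively metabolised and binds blood cells.

1. Check that your protocol covers both compounds and minipumps. Batch samples for your triple quad day, aiming to quantify 0.2 ng/mL.
2. Reserve eight dams for a pilot and losses, leaving eight per treatment at each age.
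3. Infuse paclitaxel subcutaneously at about 3 µg/h for 48 hours, since bolus results also reflect transfer rate. Start with freshly made tariquidar at 10 to 15 mg/kg IV, or vehicle. Use the pilot to set repeat dosing and confirm a plateau, healthy fetuses and a clear fetal rise with inhibitor.
4. Assay whole fetuses, since plasma is impractical at E13.5, and normalise to maternal plasma. Fetal tissue P-gp also affects this ratio, so cross-check with unbound plasma ratios at E17.5. Take maternal brain to confirm inhibition, and freeze placentas for P-gp protein.
5. Test the age by inhibitor interaction on log ratios, using litter as the unit. Comparing fold increases helps separate P-gp function from placental growth and changing protein binding, although subtle changes may escape detection.

Heterozygous crosses offer better specificity and within-dam controls, but importing and breeding would consume most of your year. Make them the fallback if inhibition proves incomplete, and pilot early enough to decide. Perfusion is better for isolating placental clearance, but learning it unaided, especially at E13.5, is too risky for this aim.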